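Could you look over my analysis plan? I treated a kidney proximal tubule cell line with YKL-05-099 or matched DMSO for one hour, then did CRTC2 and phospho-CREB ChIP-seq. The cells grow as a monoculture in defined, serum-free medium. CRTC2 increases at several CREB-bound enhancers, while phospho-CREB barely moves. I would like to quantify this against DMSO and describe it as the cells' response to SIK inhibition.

Go ahead. In animals, this drug can raise parathyroid hormone and add a hormone-driven response, although reports vary and you would check serum in any mouse follow-up. Your tubule monoculture contains no parathyroid tissue, so that route is absent and you need no hormone time course.

At each enhancer, divide normalized read density in treated cells by that in DMSO controls. Check replicate agreement and raw counts, since sparse baselines inflate ratios. Then report CRTC2 recruitment with little phospho-CREB change as the pattern expected from SIK inhibition within these cells.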